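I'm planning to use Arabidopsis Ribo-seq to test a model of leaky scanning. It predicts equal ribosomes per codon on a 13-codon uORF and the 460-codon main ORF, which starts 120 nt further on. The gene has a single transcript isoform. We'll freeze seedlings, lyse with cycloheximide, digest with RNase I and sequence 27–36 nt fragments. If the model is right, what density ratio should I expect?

Overlapping ORFs often make reads hard to assign, but your 120 nt gap takes care of that.

I would look instead at the difference between what you model, which is every ribosome, and what you count, which is fragments of certain lengths. When an object's size depends on its state, selecting by size also selects by state. Places where the excluded state is common then look emptier than they are.

Your window catches ribosomes with occupied A-sites. Those inferred to have vacant sites protect about 21–25 nt, and cycloheximide doesn't eliminate them. They are usually a minor class, but can reach about half of coding-region footprints. They can be enriched near starts and, according to one lab, at stops and in leaders. That describes your whole uORF and very little of the main ORF. You could therefore see a ratio below one and reject a correct model.

So expect the 27–36 nt cut probably to give an underestimate, possibly a small one. I can't give you a number, because results elsewhere are mixed and the uORF bias hasn't been tested directly.

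Collect about 20–38 nt and measure it. Check that short reads are periodic, and that at stop codons they share 5′ ends with long reads while ending about 8–12 nt earlier. Divide the long-footprint fraction on the main ORF by that on the uORF to learn how much the narrow cut would have mattered. Then test your model against the per-codon ratio from both classes combined.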